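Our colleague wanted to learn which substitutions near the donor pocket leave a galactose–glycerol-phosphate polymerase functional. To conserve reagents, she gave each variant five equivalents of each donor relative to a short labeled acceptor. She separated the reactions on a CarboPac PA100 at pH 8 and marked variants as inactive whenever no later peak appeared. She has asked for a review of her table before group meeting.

The inactive calls are unsupported, and those variants need rescoring on a high-percentage gel. Her donor supply allows about five repeats per acceptor on average. At that length, the retention lost with each galactose can cancel the retention gained with each glycerol-phosphate. A variant that spread all its donor evenly across the acceptors could look dead.

She should first make short reference products. Alternating reactions with mutants that each retain one working transferase domain will do this, provided she filters off the enzyme after every addition. She must see these separate from acceptor on 25% polyacrylamide before trusting a negative lane.

Next, she should repeat the assay with both donors at 5 mM, acceptor at 50–250 µM and enzyme at 25–50 nM, tuning conditions with a wild-type time course. Adding much more enzyme would encourage chains that start without acceptor. The set needs wild-type, enzyme-free, acceptor-free and single-donor controls.

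After quenching, she should add one volume of 2 M sucrose and run the samples with an unreacted acceptor lane on each gel. She should photograph the label's fluorescence and then apply Alcian blue and silver. Only staining is a demonstrated readout, although fluorescence should catch small products that stain poorly. A variant earns an active call when its ladder or smear depends on acceptor and differs from the acceptor and single-transfer lanes.

Doubtful variants can return to HPLC with just the donor that the acceptor's end requires. Galactose should give an earlier peak and glycerol-phosphate a later one, though either proves only one transfer. Alternatively, she can incubate overnight with a hundredfold donor excess and seek late polymer.

The cancellation has been characterized only for this polymer family and column type, so she should rerun her references if either changes. For the meeting, her inactive entries should read "not determined."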